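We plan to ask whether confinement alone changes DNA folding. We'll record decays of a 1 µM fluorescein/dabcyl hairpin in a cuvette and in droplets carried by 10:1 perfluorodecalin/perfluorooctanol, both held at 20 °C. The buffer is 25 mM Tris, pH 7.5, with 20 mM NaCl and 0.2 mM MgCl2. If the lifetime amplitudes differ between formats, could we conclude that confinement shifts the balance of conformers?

Most people would ask first whether a temperature difference had shifted the folding, but you are holding both samples at 20 °C.

My concern is that shrinking the sample also surrounds it with a new surface. Whenever a comparison changes the ratio of surface to volume this much, contact with the boundary can alter the signal, and conditions chosen in bulk offer no assurance that it won't.

Your boundary is the oil, and at low salt this hairpin gives distorted decays in that carrier, even though salt makes no difference to its decay in a cuvette. The interface is probably responsible, although nobody has established how, and I can't tell you whether your decay will be faster or slower. At 20 mM NaCl, you could easily credit confinement with an artefact of the carrier and buffer. So no, that conclusion wouldn't follow.

Raising the salt removes this distortion, so start at 150 mM NaCl, keeping the Tris and magnesium as they are. Put that buffer in every aqueous inlet and in the cuvette. Compare the individual components, allowing about 0.03 in amplitude fractions and 10–20% in hairpin lifetimes as ordinary variation. If a larger difference remains, titrate salt upward in both formats, and then try a better-passivating surfactant, before you attribute anything to confinement.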